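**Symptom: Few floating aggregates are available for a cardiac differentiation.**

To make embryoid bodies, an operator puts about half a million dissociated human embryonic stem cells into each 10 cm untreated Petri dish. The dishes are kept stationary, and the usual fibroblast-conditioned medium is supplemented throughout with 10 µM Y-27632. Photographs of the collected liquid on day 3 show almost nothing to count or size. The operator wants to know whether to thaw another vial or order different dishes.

**Look first:** Focus on the bottom of the dish before replacing anything. Compact, separate cells with large nuclei suggest that the culture is alive and attached.

**Explanation:** Untreated plastic does not guarantee suspension. Conditioned medium together with sustained ROCK inhibition lets these cells adhere to it. The inhibitor also lowers myosin II activity and loosens the junctions that aggregates need, while sparse seeding gives cells few neighbors. A new vial would probably behave the same way.

**Correction:**

1. Continue with untreated dishes.
2. Change to unconditioned medium.
3. Leave out Y-27632.
4. Use about ten million cells per 10 cm dish.

Do not take the attached cells for differentiated derivatives, because they can keep self-renewing in this state. Stain for Oct3/4 and Nanog, and replate some on Matrigel without inhibitor to see whether colonies return.

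**Limits:** The attachment has been described only qualitatively, by a single laboratory. Confirm it by running the old and corrected conditions side by side. Do not assume it occurs with ultra-low-attachment coatings, agitation or induced pluripotent cells.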